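Host depletion is meant to reveal rare bacteria in milk by breaking the animal's cells and digesting their DNA before sequencing. Ethanol preservation ought, it seems, to expose bacterial DNA to that digestion too. Nevertheless, enough can remain for sensitive detection, and the reason is unknown.

Protein chemists face a similar surprise when mapping ubiquitin on cysteine. The bond is reputedly too unstable for boiling, electrophoresis and trypsin. But if the conjugate is plentiful and reducing agents are omitted, some marked peptide reaches the spectrometer, and some is sufficient.

These cases share no known mechanism. They show that damaging a specimen and erasing its signal are separate things.

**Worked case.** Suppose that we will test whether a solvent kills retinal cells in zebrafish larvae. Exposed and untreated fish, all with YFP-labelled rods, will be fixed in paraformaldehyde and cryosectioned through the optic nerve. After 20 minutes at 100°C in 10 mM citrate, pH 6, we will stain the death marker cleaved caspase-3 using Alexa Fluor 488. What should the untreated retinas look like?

To predict a nearly dark image is to assume that a strong signal vanishes in processing, when even a fraction may be conspicuous. YFP stands where the bacterial DNA and the ubiquitin bond stood, with heat as the threat. Healthy rods may therefore glow green and be mistaken for dying ones. Unlike those welcome survivors, this one has to be kept apart from the measurement.

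Rod YFP can withstand boiling that quenches GFP, and lithium borohydride bleaching as well. Whether abundance or the protein variant is responsible is unknown, and results elsewhere are mixed. Find out for your line by imaging unstained sections before and after retrieval, at the assay exposure, with a treated non-transgenic sibling. Unless quenching is complete, stain caspase-3 in far-red, and count only signal that is missing from no-primary sections of the same line.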